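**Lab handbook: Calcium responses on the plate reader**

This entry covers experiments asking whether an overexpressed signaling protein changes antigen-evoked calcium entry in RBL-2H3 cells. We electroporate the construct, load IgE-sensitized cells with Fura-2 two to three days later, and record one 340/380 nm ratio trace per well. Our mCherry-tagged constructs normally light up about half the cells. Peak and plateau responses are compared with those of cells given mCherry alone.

The customary approach is to plate everything that survives electroporation, but the reader then averages transfectants with their unmodified neighbors, losing around half the effect. We add one day of G418, which can lift the expressing share to almost 90%, even though stable selection takes at least a week.

1. **Check every plasmid for a mammalian neomycin-resistance cassette.** The control must survive the drug too.
2. **Grow at least double the usual cells.** Expect selection to remove roughly half.
3. **Pulse about 6 million cells in 600 µl DMEM with 25–50 µg DNA, initially at 250 V and 950 µF.** Good delivery matters because low starting efficiency will probably reduce final purity.
4. **Rest them for 24 hours in complete medium without G418.** They need time to recover and express resistance.
5. **Give all cultures 0.6 mg/ml G418 until hour 48.** This is the enriching step, and identical exposure keeps drug effects from being mistaken for construct effects.
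6. **Wash, count and replate equal viable numbers.** Debris and uneven density distort fluorescence readings.
7. **Sensitize, load and record, including buffer-only wells for each construct.** These reveal changes in resting calcium. Pilot any overlap of IgE with selection before using it to save time.
8. **Include a construct known to increase calcium entry.** Otherwise, a flat result is hard to interpret.

Validate the procedure on first use, because its support comes from a single laboratory studying secretion. Measure the red fraction of live cells by flow cytometry with and without selection, count the yield, and blot equal amounts of lysate for the transgene product. Confirm that selected controls keep a quiet baseline and a clear antigen response. If purity barely improves, titrate G418 within the same window, since potency and cell sensitivity vary.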